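Wheat flower sections stay visible after days in clearing solution, probably because their cell walls persist. I read that they can still give good images of individual RNAs, so the animal-tissue rule of waiting for transparency would condemn usable slides.

My other reading concerns SVAs, mobile elements that sometimes take adjacent DNA with them. Demanding a long, uniquely matching segment overlooks real passengers that are tiny or shared among insertions. Both rules mistake a common property for a necessary one.

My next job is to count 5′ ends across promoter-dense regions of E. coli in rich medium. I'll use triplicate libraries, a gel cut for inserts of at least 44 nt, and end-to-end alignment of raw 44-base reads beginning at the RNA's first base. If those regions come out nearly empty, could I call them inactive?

I too would be making a usual property compulsory, and so hiding everything without it. Full-length alignment is my transparency test, and short inserts trailing adapter are my tiny passengers. Regions yielding mostly those would look inactive while making RNA.

So I couldn't, since gel selection can leave about half the reads running into 3′ adapter. I'll check for it, trim, and rescue unaligned reads through shrinking 5′ prefixes, treating matches below 14–16 nt as tentative. Then I'll compare these regions with non-promoter controls at each insert length. Short inserts might reflect abortive transcripts or merely library preparation, so I'll keep their counts apart from full-length ones.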